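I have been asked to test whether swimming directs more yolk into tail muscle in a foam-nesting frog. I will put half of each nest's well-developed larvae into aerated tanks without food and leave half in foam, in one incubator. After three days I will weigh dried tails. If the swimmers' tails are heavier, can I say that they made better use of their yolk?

Temperature is the first thing anyone will query, but the shared incubator covers that.

What bothers me is that I am treating "none added" as "none available". When a system has its own supply, the supposedly deprived condition performs too well. A purified DNA-unwinding enzyme can run without added ATP, probably because it carries fuel through purification, and so appear to need none.

My larvae's extra supply would come from outside, as tank microbes and debris. Weighing only tails avoids gut contents, but not muscle built from them, so I could overrate what swimming does with yolk.

Larvae like these can be gut-full and passing feces after two days in water that looks clean, while nest siblings are still stuffed with yolk. Nobody knows how much growth that buys. I will sample at the split and twice daily, photograph both groups from below, and score yolk, foreign material and feces separately. Only tail differences that precede ingestion will count as evidence about yolk. For later ones, I will name feeding as another possible cause.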